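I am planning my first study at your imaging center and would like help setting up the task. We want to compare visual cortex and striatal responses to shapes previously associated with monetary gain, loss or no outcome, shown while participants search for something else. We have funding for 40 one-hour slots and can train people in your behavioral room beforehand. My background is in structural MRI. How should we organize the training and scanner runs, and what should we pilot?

I'd train for 45 minutes the day before scanning, using three shapes counterbalanced across gain, loss and no outcome. Give about 120 trials each, with gains and losses delivered on 80% regardless of performance, so the loss shape doesn't come to mean successful avoidance. To make attending to it costly instead, deliver outcomes only after correct responses, scoring errors and timeouts as zero. People should largely keep responding, but pilot for deliberate withholding and equate practice by always presenting the shape with the fewest correct responses.

In the scanner, allow ten minutes for setup, five for refresher training during the anatomical, five six-minute unpaid search runs, and ten for field maps and a stimulus-location localizer. Present one trained distractor left or right, so you can compare contralateral visual responses, and omit it on a quarter of trials. Jitter intervals over 2 to 6 seconds.

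Pilot learning and distraction behaviorally in about ten people, adding reinforced refreshers if effects fade. Then spend two slots checking timing, fixation and striatal signal, starting with 2.5 mm voxels and multiband 4 or lower.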